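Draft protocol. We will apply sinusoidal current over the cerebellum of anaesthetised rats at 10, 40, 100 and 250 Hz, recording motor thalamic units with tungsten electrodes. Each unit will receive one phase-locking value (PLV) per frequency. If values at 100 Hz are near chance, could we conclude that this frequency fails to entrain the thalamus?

Comments. One number will summarise all of a unit's spikes, and summaries shrink strong responses when their ingredients behave differently. Parasites fed labelled acetate can seem to make no fatty acids, probably because a large unlabelled pool swamps the new product.

Here the ingredients can actually cancel, so you could dismiss your best frequency. Cerebellar stimulation often locks thalamic spikes to two phases half a cycle apart, especially at the most effective frequencies, around 80–125 Hz. Equal peaks give a PLV near zero. Before concluding anything:

1. Plot each unit's phase histogram at every frequency.
2. Compute PLV on both the original and the doubled phases, since doubling aligns opposite peaks.
3. Judge responsiveness from the larger value, against a conservative cutoff of 4.2/√N for N spikes.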